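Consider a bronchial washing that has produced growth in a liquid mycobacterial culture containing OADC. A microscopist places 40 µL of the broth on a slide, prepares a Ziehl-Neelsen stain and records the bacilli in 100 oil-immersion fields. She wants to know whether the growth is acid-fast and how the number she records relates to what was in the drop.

Follow heat fixation with UV-C before staining. The reason comes from tracing the cells from drop to eyepiece.

If the broth holds C bacilli per microlitre, a volume V deposits C × V cells. A fraction R survives rinsing, a fraction S of those stains visibly, and the reader examines a fraction F of the smear. The expected count is C × V × R × S × F.

A low count therefore indicates few bacilli only when R and S are high. With albumin and heat alone, R is poor, and a positive culture can read negative. UV-C raises R by making the albumin adhesive. It probably cross-links the protein around the cells, although that is unproven. Both albumin and light are needed, which leads to these steps.

1. Confirm that albumin is present. OADC provides roughly 0.5%, which suffices. Try adding that amount to albumin-free samples.
2. Spread the drop thinly over a circle 1 cm wide and air-dry completely.
3. Heat for 2 hours at 65°C.
4. Deliver about 2.1 J/cm² of UV-C to the uncovered, upward-facing smear. Crosslinker time in seconds is 1,000 × dose in J/cm² ÷ irradiance in mW/cm², giving 600 seconds at 3.5 mW/cm². Alternatively, allow at least 4 hours beneath the germicidal lamp in a closed biosafety cabinet.
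5. Stain normally, treating the cells as potentially alive. Include uninoculated medium, since background and debris increase and the false-positive rate is unknown.

UV can lower S while raising R, and lamps differ. Run a triplicate time series from one culture, giving each slide a control covered with dark paper. Code the slides and count 100 fields at 1,000×, since haze alone shows only that medium remained. Select the shortest exposure leaving many well-stained bacilli. Dense cultures can hide a fall in S, so sparse samples and direct specimens need their own validation.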